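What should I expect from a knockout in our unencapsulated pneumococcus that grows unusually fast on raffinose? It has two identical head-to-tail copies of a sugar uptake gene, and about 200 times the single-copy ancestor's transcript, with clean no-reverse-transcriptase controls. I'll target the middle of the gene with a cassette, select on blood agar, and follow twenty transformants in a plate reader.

Contaminating DNA is the obvious worry with so much transcript, but your controls exclude it. Consider instead that you are aiming one tool at two targets that may do unequal work. What you learn then depends on which target is represented among the survivors, and matching sequences don't guarantee matching numbers.

Duplication alone predicts roughly twice the transcript, so your excess hints that one copy dominates, perhaps the second, behind the new junction. If you recover only first-copy insertions, all twenty clones could keep growing fast, and you might dismiss the right gene as redundant or irrelevant.

Be prepared for that result. Tandem copies can yield knockouts so unequally that the likely driver never appears. This is known from a single locus and has no established cause, so high expression doesn't tell us which way your recovery will lean.

Map clones from independent transformations, using an outside primer for copy one and a junction primer for copy two, each paired with one beyond the insertion site. Confirm that the duplication is retained. If copy two escapes, compare promoterless, native-promoter and junction-plus-promoter reporters, checking growth as well. A stronger junction signal would implicate that copy, although proving it necessary still requires its disruption.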